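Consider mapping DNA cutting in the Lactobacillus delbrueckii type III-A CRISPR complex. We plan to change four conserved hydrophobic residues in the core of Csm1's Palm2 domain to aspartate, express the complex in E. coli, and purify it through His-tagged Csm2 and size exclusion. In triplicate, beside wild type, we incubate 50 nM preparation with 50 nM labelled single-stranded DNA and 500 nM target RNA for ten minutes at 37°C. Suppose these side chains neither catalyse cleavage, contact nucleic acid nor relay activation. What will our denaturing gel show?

Target RNA binding activates DNA cutting by Csm1's HD domain, so we might expect Palm2 residues with no role in catalysis, binding or activation to be dispensable. But would the protein still fold? Burying even one aspartate in a hydrophobic core typically costs several kcal/mol, and four will probably exceed the whole domain's stability. Csm1 is also the large subunit that anchors one end of the complex, so a misfolded version is likely to aggregate, be degraded or fail to assemble, taking its HD domain with it.

Because our tag is on Csm2, we can still recover protein, but it may be free Csm2 or partial assemblies. A nominal 50 nM preparation could then contain almost no nuclease. We should compare size-exclusion profiles, check for Csm1 by SDS-PAGE, and use gentler single substitutions before assigning these residues any specific role.

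We therefore expect shorter cleavage products in the wild-type lanes and **mostly or entirely uncut DNA in the mutant lanes**, because we have damaged the complex's structure.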